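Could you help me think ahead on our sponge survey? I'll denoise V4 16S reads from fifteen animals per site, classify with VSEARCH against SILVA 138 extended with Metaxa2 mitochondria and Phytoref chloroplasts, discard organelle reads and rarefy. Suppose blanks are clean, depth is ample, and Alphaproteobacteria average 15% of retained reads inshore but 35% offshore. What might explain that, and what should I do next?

What I'm really counting is each group's share of the amplified 16S copies that survive filtering. Alphaproteobacteria could therefore rise offshore without gaining a single cell. If their absolute abundance were constant, everything else would need to be about three times as abundant inshore. That seems possible in sponges, where cyanobacteria and other symbionts can vary greatly.

Could organelles create the difference? Mitochondria descend from Alphaproteobacteria, so missed ones might inflate that class, but the extended reference is designed to catch them. I also wonder about the reverse, with imperfect mitochondrial references pulling in real bacteria. To turn 35% into 15%, that would have to remove about two thirds of the alphaproteobacterial reads, and only inshore. Most bacteria will match SILVA's bacterial entries far better than any mitochondrion, so I would expect only marginal losses. A glance at the most abundant discarded variants would be enough.

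Sponges also filter seawater, so I could be seeing captured plankton. If the resident community were unchanged, I would expect the extra offshore reads to belong to free-living groups such as SAR11. They would have to supply roughly a quarter of retained reads, which is unlikely in rinsed, symbiont-rich tissue, though more plausible in species with few microbes.

I would read this as a real difference in community composition. The likeliest explanations are different host species or genotypes, or differences in nutrients, light and sediment that favour different symbionts. Next I would confirm host identity, compare sites within species, and see whether a few sponge-associated variants or many lineages drive the shift. I would then compare those variants with local seawater and use qPCR per gram of tissue to separate an alphaproteobacterial gain from a decline in other groups. If there is only one site per habitat, I would add sites before attributing the pattern to distance from shore.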